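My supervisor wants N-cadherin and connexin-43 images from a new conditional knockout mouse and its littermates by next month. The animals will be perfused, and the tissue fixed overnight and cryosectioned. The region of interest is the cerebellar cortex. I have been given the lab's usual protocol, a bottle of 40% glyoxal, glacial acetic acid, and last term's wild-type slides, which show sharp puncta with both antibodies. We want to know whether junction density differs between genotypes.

The lab protocol uses 9% glyoxal with 8% acetic acid, and these two antigens make me pause. In heart, acid can strip away most of their contrast, and this mixture makes the muscle shrunken and brittle. For cardiac sections I would begin with 3% glyoxal in PBS alone.

My tissue is brain, though, where acidified glyoxal works well, and the existing slides show that it suits both antibodies. I will follow the protocol as written.

1. For 200 mL, I will combine 45 mL of 40% glyoxal and 16 mL of glacial acetic acid with the protocol's diluent in the fume hood. I will set the pH to the lab's specified value, bring it to volume and record the reading.
2. I will clear the blood from each deeply anesthetized mouse by transcardial perfusion and follow with fixative.
3. I will remove the brains and postfix them overnight at 4°C, keeping the time equal for both genotypes.
4. I will wash them and move them through 15% and 30% sucrose until they sink.
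5. I will freeze them and cut matching levels of cerebellum at the same thickness as last term's sections.
6. I will permeabilize, block and apply the antibodies at our established dilutions. Knockouts and littermates will be stained together, with a control lacking primary antibody.
7. I will image coded slides at constant settings, after confirming that the new wild-type sections resemble the old ones.
8. I will count puncta per unit area in the same cortical layer using one threshold rule, average within each mouse, and compare genotypes with the animal as the unit.

Nothing here calls for a new fixative screen, and keeping the recipe lets me compare with our earlier material. I would revisit the additives if the project moved to another tissue.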